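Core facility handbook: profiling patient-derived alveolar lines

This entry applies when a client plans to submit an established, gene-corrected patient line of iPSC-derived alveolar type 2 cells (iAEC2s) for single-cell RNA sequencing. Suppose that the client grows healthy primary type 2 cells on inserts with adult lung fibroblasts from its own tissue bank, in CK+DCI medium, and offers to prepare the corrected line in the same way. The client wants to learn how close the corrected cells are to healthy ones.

1. Have the client grow the iAEC2s without fibroblasts, while the primary cells keep theirs. Shared feeders can change the very identity being measured. In the SPC2-ST-B2 line in CK+DCI, MRC5 fibroblasts reduce SFTPC and NKX2-1 and give rise to a KRT17-high subset inside a week, whereas most primary cells go on expressing SFTPC. Neither harm nor safety is established for other lines or fibroblasts, so feeder-free is the place to start. A similar shift here could be mistaken for a failed correction.

2. If the client needs shared feeders, require a pilot. Distribute a single iAEC2 suspension across inserts with and without the banked fibroblasts, at the intended ratio. After seven days, isolate EPCAM-positive cells and measure SFTPC and KRT17 by qPCR. Lower SFTPC or higher KRT17 with feeders argues against matching. Accept it only when both the line and the primary cells retain their identity.

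3. Begin the primary cultures 21 days ahead and do not passage them. The recipe for MRC5 is 5,000 sorted type 2 cells and 50,000 fibroblasts per insert. Start from those numbers and confirm growth with the client's fibroblasts.

4. Begin the iAEC2s seven days ahead in CK+DCI, at 10,000 cells per 24-well insert in 100 µL of half Matrigel and half medium. The delay allows for their faster growth, so that both can be captured together at similar confluence.

5. Request uncultured cells from the primary donors, because time in culture weakens maturation and immune gene expression.

6. Sort on viability, adding EPCAM for anything grown with fibroblasts. Decline requests to gate on an SFTPC reporter, since drifted cells would vanish from the data.

7. Tell the client that iAEC2s are expected to be more proliferative and less mature than primary cells, and that feeders and culture time also separate the groups. Unless the pilot supports matching, book the run with feeder-free iAEC2s.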